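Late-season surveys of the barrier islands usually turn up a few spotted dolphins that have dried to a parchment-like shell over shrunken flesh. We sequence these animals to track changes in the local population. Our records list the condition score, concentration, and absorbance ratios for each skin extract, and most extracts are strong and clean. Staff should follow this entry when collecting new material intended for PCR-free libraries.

Strong, clean readings arise because skin is rich in DNA, which still registers after it has broken into short pieces. As a carcass mummifies, sun and weather probably damage the surface, while drying slows decay in the covered muscle. Concentration therefore cannot identify the most intact sample.

1. Confirm that the carcass is mummified. During advanced decomposition, every tissue is likely to be fragmented.
2. Remove deep muscle from below and behind the dorsal fin, bag it, and freeze it at −20 °C without ethanol. This step matters most, because it offers the best chance of long fragments.
3. Take several times what one extraction needs, because muscle yields are often low and erratic.
4. Place backup skin in 96% ethanol, which suits weathered skin better than freezing.
5. Measure the DNA integrity number of both tissues. Support for preferring muscle is limited and laboratories disagree, so let your own traces decide.
6. Check the dolphin fraction by shallow sequencing before ordering full coverage, since microbes can also contribute long DNA.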